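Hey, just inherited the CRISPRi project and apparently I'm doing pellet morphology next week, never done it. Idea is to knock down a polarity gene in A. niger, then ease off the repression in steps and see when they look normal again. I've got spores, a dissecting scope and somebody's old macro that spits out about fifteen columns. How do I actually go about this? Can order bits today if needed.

Start with a small pilot of the knockdown and a non-targeting control. First find out how repression is controlled: if dCas9 is under Tet-on, less doxycycline means less repression. In that case, try 0, 0.1, 0.3, 1, 3 and 10 µg/mL on both strains, protected from light.

Inoculate a million fresh spores per mL into 50 mL of the lab's usual medium in 250 mL unbaffled flasks, at 30 °C and 200 rpm. Keep spore count and starting pH constant, since both change pelleting. Look at 24 and 48 hours, then repeat the useful doses in triplicate. If repression blocks germination, add doxycycline after germ tubes appear.

Transfer pellets with a cut tip into a dish of saline, nudge them apart and photograph at least 50 per flask with fixed backlighting and a scale. From the macro, you need diameter (Feret), aspect ratio and solidity, meaning size, elongation and raggedness, plus area to calculate the percentage of growth in pellets. Check its calibration and outlines on a few images, then plot flask medians against dose.

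Judge recovery by diameter, aspect ratio and pelleted percentage approaching the control, ideally backed by RT-qPCR, so freeze some mycelium. If solidity falls as repression eases, inspect the pellet edges before calling it worse. Normal hyphae can return in patches, roughening the outline and keeping combined scores such as morphology number flat even as pellets get rounder.

Today, order the inducer, Miracloth, Tween 80, wide-bore tips, and a counting chamber and scope camera if you lack them. Streak your spores now too, in a biosafety cabinet, because fresh ones take three to five days.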